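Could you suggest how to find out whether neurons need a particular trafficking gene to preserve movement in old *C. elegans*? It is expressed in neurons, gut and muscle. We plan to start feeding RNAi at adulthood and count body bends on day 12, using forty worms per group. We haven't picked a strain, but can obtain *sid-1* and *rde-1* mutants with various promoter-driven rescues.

Whichever you pick, a promoter will define the tissue in animals older than those usually used to validate it. Markers that seem exclusive at one stage can be shared at another. Developmental biologists face this in sex-reversing mouse gonads, where a separate group of supporting-like cells carries the marker combination used to count granulosa cells.

For you, the extra population would be any tissue that becomes RNAi-sensitive during the experiment. Its contribution to poor movement would be blamed on neurons.

One obvious choice, *rab-3p::sid-1*, has exactly this risk: *rab-3* transgenes can express in intestine from about adult day 5, a week before you score. Image a promoter reporter on days 1, 5 and 12 beside age-matched nontransgenic worms. Test your actual strain with *elt-2* RNAi for intestine and *unc-112* for muscle. Because those developmental tests can miss late activity, also measure reporter silencing in aged adults. Include unrescued mutants and an intestinal knockdown using *nhx-2p::rde-1*. Call the defect neuronal only if silencing stays confined through day 12 or independent evidence excludes the other tissues.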